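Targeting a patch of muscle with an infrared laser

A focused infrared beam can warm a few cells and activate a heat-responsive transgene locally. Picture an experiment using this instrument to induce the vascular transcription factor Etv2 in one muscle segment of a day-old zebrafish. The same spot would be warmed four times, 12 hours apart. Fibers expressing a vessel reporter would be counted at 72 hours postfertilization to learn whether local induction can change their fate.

The design needs a single-exposure group. When Etv2 is induced throughout embryos of a heat-inducible zebrafish line, four shocks at this spacing abolish the muscle response that one elicits. It remains open whether local induction does likewise. If it does, a blank segment would wrongly suggest that local Etv2 is insufficient.

Assign one clutch to zero, one, two or four exposures, beginning at 24 hours, and treat siblings lacking inducible Etv2 identically to reveal laser damage. At 36, 48 and 72 hours, count reporter-positive cells outside native vessels, including any that no longer look like fibers. Record vessel condition, circulation and swelling. Examine each group again 48 hours after its final exposure, since at 72 hours the four-exposure fish have had much less time to recover.

When four exposures equal one in response and health, use either. When the signal vanishes and returns, lengthen recovery. When it stays absent in sick fish, use one exposure or try gentler induction. When it stays absent in healthy fish, adopt the single exposure.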